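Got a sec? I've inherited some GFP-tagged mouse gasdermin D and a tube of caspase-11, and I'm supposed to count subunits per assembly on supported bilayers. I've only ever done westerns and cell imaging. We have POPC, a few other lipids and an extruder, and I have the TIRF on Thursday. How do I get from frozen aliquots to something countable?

I'd assemble the oligomers on liposomes, burst those onto glass, and count subunits by dividing each spot's brightness by that of a single GFP. Rings hold around 30 subunits, too many for counting bleaching steps.

First check that the GFP stays with the N-terminal fragment, since a C-terminal tag leaves on cleavage. You also need an acidic lipid, because gasdermin binds POPC alone poorly.

Leave out DTT, TCEP and mercaptoethanol, and check carryover from both protein stocks, since 1 mM can suppress membrane binding at low nanomolar gasdermin. This varies between labs, so compare spot density with and without 1 mM DTT.

- Before Thursday, thaw the proteins on ice and spin out aggregates. Titrate caspase against 1 µM gasdermin for an hour at 37°C in 20 mM HEPES pH 7.4 and 150 mM NaCl, and confirm cleavage on a gel. If the caspase needs DTT, use 2 mM and desalt afterwards.
- On Wednesday, dry 1 mg of 80:20 POPC:cardiolipin, then leave it under vacuum for an hour. Alternatively, use POPC with 20% PS and 3% PIP2. Hydrate in 1 mL reductant-free buffer and extrude 21 times through 100 nm pores. A trace of far-red lipid lets you check the bilayer.
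- On Thursday, incubate 5, 20 and 100 nM cleaved protein with 100 µM lipid for an hour. Meanwhile, sonicate #1.5 coverslips in Hellmanex, rinse thoroughly and plasma-clean.
- Add the samples with 3 mM calcium chloride, wait ten minutes and wash ten times, never letting the surface dry. A bleached patch of lipid dye should recover within minutes.
- Image samples with well-separated spots, starting at 488 nm and 50 to 100 ms. Dilute crowded ones with blank liposomes after incubation, since protein concentration changes oligomer size. Focus in the lipid channel to spare the GFP, avoid saturation, and aim for a thousand spots.

For calibration, stick roughly 50 pM uncleaved protein to bare glass and record bleaching movies at identical settings. Divide each assembly's background-subtracted, first-frame intensity by the single-step height. Typically only 70 to 80% of GFPs fluoresce, so raw counts run low.

Include no-protein and no-caspase controls, and check that they have far fewer spots before interpreting sizes. Rehearse making a bilayer beforehand. If the loaded liposomes won't burst, make a plain bilayer from the same lipids and add cleaved protein on top, expecting fewer assemblies.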